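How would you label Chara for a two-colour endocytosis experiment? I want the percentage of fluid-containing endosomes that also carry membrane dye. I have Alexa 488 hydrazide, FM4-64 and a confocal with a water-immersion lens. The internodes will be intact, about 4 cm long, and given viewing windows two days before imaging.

Best answer: Think about the journey your labels make before the cell can take them up. Closely packed material restricts what passes through, and anything a probe reaches poorly gets undercounted. People studying fungi by magnetic resonance find that a signal-enhancing additive can do nothing when stirred in, yet work when ground in, probably because it otherwise can't approach the wall polymers.

Your dyes have an algal wall to cross, and it probably retains each differently according to charge and size. A warm cell goes on making vesicles while only one is abundant at its membrane. Your percentage would come out low, and the single-labelled endosomes would look like sorting.

Since you need the cell undamaged, load both dyes in the cold, where diffusion continues but endocytosis stops. Chill in artificial fresh water for ten minutes, then apply 2 mM Alexa mixed with 10 µM FM4-64 for 45 minutes on ice. Wash ice-cold for ten minutes and check one cell for the absence of cytoplasmic puncta. Chase for about 40 minutes at room temperature, then divide double-labelled puncta by all Alexa-positive puncta in each cell. The supporting evidence is limited, but expect above 90%, where a ten-minute warm pulse can give below 60%.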